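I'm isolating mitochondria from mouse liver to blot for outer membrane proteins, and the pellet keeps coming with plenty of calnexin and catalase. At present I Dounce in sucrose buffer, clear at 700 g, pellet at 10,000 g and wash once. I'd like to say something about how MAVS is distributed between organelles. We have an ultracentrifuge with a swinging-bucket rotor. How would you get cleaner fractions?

Add a Percoll gradient, since washing won't remove attached ER. Homogenise gently, clear twice, then pellet at 7,000 g and wash twice, discarding the fluffy layer.

Layer onto 30% Percoll in isotonic mannitol buffer and spin at 95,000 g for 30 minutes. The lower band contains mitochondria and the upper contains mitochondria-associated membranes (MAM). Dilute each tenfold and spin at 6,300 g to pellet mitochondria, then recover MAM from its supernatant at 100,000 g for an hour.

MAVS also occurs on MAM and peroxisomes, so keep every fraction and blot for TOM20, calnexin, FACL4 and PEX14 (catalase leaks from damaged peroxisomes). Some residual calnexin is normal. To claim peroxisomal MAVS, pellet the post-mitochondrial supernatant at about 20,000 g and resolve it on iodixanol.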